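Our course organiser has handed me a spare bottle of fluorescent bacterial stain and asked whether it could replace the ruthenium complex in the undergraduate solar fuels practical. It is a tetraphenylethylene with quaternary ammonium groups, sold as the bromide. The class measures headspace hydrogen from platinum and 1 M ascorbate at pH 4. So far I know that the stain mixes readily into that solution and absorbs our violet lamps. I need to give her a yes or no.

Simply swapping the dyes could give me a false no. This stain lights up when its rings cannot rotate, and freely dissolved molecules shed their energy before doing much chemistry. Concentrated ascorbate may keep it dissolved despite all those ions, and bromide is poor at assembling cationic dyes. I need a charge-diffuse partner for the headgroups.

I will add sodium iodide stepwise to 0.1 mM stain in the class solution until the fluorescence quantum yield climbs and flattens, then confirm particles microscopically. Tens of millimolar is a reasonable guess, but it is borrowed from another dye family. Fear of poisoning platinum is no reason to omit iodide, since hydrogen evolution can proceed with it present.

Next I will measure hydrogen at that dose beside a vial given water instead, and filter a reacted sample to see whether the solid carries the activity. Only then can I answer her. If it works, the handout will specify adding salt quickly at room temperature, because annealed crystals may be about ten times less productive.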